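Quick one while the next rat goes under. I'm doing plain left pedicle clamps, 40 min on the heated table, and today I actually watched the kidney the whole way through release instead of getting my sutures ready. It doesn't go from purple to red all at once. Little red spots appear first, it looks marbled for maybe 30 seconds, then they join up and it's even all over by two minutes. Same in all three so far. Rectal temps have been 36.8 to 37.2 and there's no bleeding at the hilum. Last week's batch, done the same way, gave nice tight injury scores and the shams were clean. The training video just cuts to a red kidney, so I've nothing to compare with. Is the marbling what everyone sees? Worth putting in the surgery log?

Yes, that's normal. Small vessels reopen at slightly different times after ischemia, so red spots appear, spread and merge. An even color by two minutes is good reperfusion, and your temperatures are right where you want them.

It's worth one line in the log, such as "marbled for 30 seconds, uniformly red by 2 minutes." Recording that time for each rat gives you something to check if an injury score later looks odd.

You'd only need to act if the kidney stayed dark or patchy beyond about five minutes. In that case, check for a twisted pedicle, apply warm saline and flag the animal. Otherwise, carry on with the next rat just as you are.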